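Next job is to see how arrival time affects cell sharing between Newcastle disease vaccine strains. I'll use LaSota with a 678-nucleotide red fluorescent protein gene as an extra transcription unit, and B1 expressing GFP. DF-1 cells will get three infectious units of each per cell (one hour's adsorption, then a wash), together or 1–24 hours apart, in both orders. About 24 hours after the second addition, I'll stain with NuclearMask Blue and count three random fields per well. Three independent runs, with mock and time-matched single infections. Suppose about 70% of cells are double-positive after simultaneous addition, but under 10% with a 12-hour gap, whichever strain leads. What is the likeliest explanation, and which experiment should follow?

A double-positive cell is one in which both viruses have expressed enough reporter to cross my threshold. Three infectious units of each would ideally give about 90% double positives, so 70% is reasonable with imperfect adsorption or detection. If the viruses ignored each other, the double-positive fraction after a delay should stay near the product of the time-matched single-infection frequencies. Under 10% is far below that.

Could the second virus be present but not yet visible? Some red proteins mature slowly, and an extra transcription unit can slow the virus a little. However, the second virus always gets about 24 hours, just as in simultaneous infection, and the drop also occurs when GFP comes second. Reporter lag would have to hide most infected cells while sparing the matched singles, so I can dismiss it.

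Could the first infection simply kill or detach the cells? At 36 hours some damage is plausible, but these lentogenic strains spread and fuse poorly without added trypsin. Loss would have to remove most doubly infected cells, and would show in my nuclear counts. Plenty of intact cells carrying only the first colour would exclude that explanation.

The likeliest explanation is superinfection exclusion, established within 12 hours by either strain. My leading mechanism is that newly made haemagglutinin-neuraminidase removes or occupies the sialic acid receptors needed by the second virus. Interferon or competition for intracellular resources could give the same fluorescence pattern, so I would next locate the block. At 12 hours, I would bind the second virus at 4 °C, wash, and measure attached genomes by reporter-specific RT-qPCR, alongside lectin staining for sialic acid, using mock and sialidase-treated cells as references. Reduced binding, reproduced by expressing haemagglutinin-neuraminidase alone, would support receptor interference. Normal binding would point to a later block, which I would probe for interferon dependence with a JAK inhibitor.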